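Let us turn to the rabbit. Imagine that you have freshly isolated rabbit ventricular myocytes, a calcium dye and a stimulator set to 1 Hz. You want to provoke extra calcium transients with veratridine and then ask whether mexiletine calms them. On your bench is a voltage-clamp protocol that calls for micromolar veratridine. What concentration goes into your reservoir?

Try 20 nmol/L first. In paced myocytes from healthy adult male mice, that little sets off transients between stimuli within minutes, and more appears to cause irreversible calcium overload. Copying the clamp recipe could leave mexiletine nothing to rescue.

This sensitivity isn't established for rabbit cells, so check yours. Give vehicle, 20 nmol/L or the micromolar dose to a few separate cells from the same isolations, for the whole protocol duration. Count unpaced events and hypercontracted cells. Then fill your reservoir with the dose that keeps events above vehicle and cells alive.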